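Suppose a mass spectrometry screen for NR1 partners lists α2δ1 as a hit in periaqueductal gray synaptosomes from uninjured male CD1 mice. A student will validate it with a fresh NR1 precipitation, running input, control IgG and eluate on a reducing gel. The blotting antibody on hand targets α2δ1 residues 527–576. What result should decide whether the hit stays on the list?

Band intensity is roughly background plus the amount of protein times the antibody's response to it. Background alone therefore argues for absence only if that antibody would have registered the bound protein. Here that condition fails: the 527–576 antibody largely overlooks NR1-associated α2δ1, even though it gives bands with input and NR2A precipitates. A true hit could look false.

The student should instead probe all lanes with Sigma C5105, against the α2 N terminus, and can corroborate with the δ1 antibody HPA008621. Keep the hit if the N-terminal band near 150 kDa exceeds control IgG.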